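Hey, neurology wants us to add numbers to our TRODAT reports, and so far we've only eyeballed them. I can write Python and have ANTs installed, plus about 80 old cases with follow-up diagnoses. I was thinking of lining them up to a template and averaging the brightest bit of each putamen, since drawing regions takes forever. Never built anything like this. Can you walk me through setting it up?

Your plan is sound, and ANTsPy plus NumPy will cover it. Reconstruct all cases identically, with the same attenuation correction and uptake time, usually about four hours. Convert to NIfTI, verify voxel sizes and left versus right, and crop off the neck.

Build a TRODAT template by aligning about 20 normal scans to MNI space, scaling them to background and averaging them with their mirror images. Register each case rigidly, then affinely, using mutual information. Avoid nonlinear warping, which can distort diseased striata, and inspect every overlay.

Draw generous putamen masks once, excluding the caudates, plus a large occipital reference. Average the hottest 4 to 5 mL per putamen as a starting point, and calculate the binding ratio as putamen divided by reference, minus one. Affine registration leaves small heads with oversized striata, so a fixed volume inflates their ratios. Multiply the volume by DET^0.6, where DET is the native-to-template affine determinant. ANTs stores the inverse, so invert it and confirm that smaller heads get larger DET. The benefit for TRODAT is uncertain, so check that scaling weakens any trend with DET in your normals. If TRODAT's low contrast makes the hottest voxels unstable, use fixed atlas regions instead.

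Derive age-adjusted limits from cases with nondegenerative follow-up diagnoses, and cross-validate sensitivity and specificity for the worse putamen. With fewer than about 30 normals, treat limits as provisional, and don't borrow FP-CIT cutoffs. Report both sides and their asymmetry alongside the visual read, after a trial run on 20 or so new cases.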